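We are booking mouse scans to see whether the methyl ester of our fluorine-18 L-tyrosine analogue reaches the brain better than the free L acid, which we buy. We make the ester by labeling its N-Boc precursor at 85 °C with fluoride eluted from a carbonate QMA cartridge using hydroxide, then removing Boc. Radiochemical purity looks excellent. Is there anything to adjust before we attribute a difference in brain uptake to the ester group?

Most people would first try milder elution, using tosylate after bicarbonate conditioning. However, tosylate still releases base from the resin, and bicarbonate makes the eluate more basic than a water rinse does. Your Boc methyl ester would probably remain nearly racemic, confounding esterification with configuration.

Change the precursor instead. Label the N-trityl tert-butyl ester, which resists racemization far better, then deprotect and form the methyl ester. Alternatively, try an N-trityl methyl ester. Both routes need validation, so confirm the final tracer's enantiomeric excess by chiral HPLC before scanning.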